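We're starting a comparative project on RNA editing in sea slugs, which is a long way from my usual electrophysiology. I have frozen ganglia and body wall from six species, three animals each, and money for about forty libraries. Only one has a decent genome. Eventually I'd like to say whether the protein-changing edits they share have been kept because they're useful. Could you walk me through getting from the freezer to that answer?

I'd make 18 ganglion RNA libraries and 18 body wall DNA libraries, keeping four for failures. Editing reads as A-to-G changes in RNA, and each animal's DNA rules out inherited variants.

1. Pilot the species with the genome. Homogenize ganglia in TRIzol without thawing first, then column purify with DNase. Use CTAB for DNA to handle the mucus. Judge RNA by its trace, since molluscan 28S often splits and distorts integrity scores.
2. Order about 50 million stranded, poly(A), 150-base read pairs per RNA sample and 20 to 30-fold DNA coverage. Get quotes first, and if necessary pool DNA within species.
3. Assemble transcriptomes with Trinity and map both read types to their coding sequences, validating this against your one genome.
4. Call edits with JACUSA2, requiring 20 RNA reads, no DNA variant and support in two animals. A-to-G should dominate the mismatches.
5. Match genes with OrthoFinder and align codons to find shared sites.
6. Test whether protein-changing edits are shared more often than silent ones at comparable coverage and editing levels. Keep edits restoring ancestral amino acids, since ancestry shows only that G was once tolerated.
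7. Count how often strong ancestral edits became genomic G in each species, inferring ancestral editing from the others. Edits that merely stand in for a fitter G should be replaced at least at the silent rate.

An excess of shared protein-changing edits supports usefulness, and too few replacements to fit that excess suggests editability itself matters. Such a deficit is disputed in cephalopods and may not hold in slugs, so vary the species included and your rule for calling ancestral editing. If sites are too few to test, record from edited and unedited versions of your best channel candidate in oocytes to establish a functional effect.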